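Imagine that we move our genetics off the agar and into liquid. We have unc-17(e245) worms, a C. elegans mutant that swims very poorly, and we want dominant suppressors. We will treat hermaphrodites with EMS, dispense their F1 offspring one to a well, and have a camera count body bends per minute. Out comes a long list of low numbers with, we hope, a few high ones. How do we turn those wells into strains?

A high count describes the body of one worm, and a worm can look suppressed without passing suppression on. How often that happens depends on how old its parent was when it met the EMS. Treat young adults, which seems natural because they are about to lay, and most of your fertile candidates will produce no line. Treat larvae between L1 and L3, and nearly all of them will.

Why should that be? The best guess is that after late treatment the mutation becomes permanent in only some cells of the embryo. You get an animal with mutant body tissue and an unchanged germline. Film it ten more times if you like, and you will still have learned nothing about its eggs.

So the decision that matters comes days before you switch on the camera. You bleach gravid adults, and you let their eggs hatch overnight in M9 buffer. Now you have a population of arrested L1s, all at the same point. Feed them until they reach your chosen stage, let us say L3, and then give them 0.05 molar EMS for four hours.

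Wash them and share them out over many plates. When you load the wells, write down which plate each F1 came from. Two strong swimmers from one plate may well be sisters with the same mutation, so a plate only ever earns you one independent line.

Finally, rescue each strong swimmer onto a plate of its own, let it self-fertilize, and test the F2. Usually about three in four will swim well, which tells you that the mother was heterozygous. Now and then they all will, and she was homozygous already. A brood with no good swimmers goes in the waste, and the other two kinds go into your collection.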